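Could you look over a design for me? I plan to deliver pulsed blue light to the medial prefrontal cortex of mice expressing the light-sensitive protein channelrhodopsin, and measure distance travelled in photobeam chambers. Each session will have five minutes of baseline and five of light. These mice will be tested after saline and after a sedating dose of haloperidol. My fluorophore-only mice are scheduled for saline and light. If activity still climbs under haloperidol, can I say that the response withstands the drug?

The customary design tests controls without the drug, and so cannot show what a drugged animal would do during illumination anyway. In mice given 1 mg/kg raclopride, another dopamine D2 blocker, open-field locomotion rises during pulsed green light in the ventral hippocampus even with no light-sensitive protein present. Undrugged controls show no such rise. Whether this extends to your drug, colour and site is unsettled, but if it does, a fully blocked response could look intact.

Start with a cheap check.

1. Give your fluorophore-only mice two haloperidol sessions, one with the laser and one without. Counterbalance the order, tether them both times, and allow a washout suited to haloperidol.
2. Compare changes from baseline over identical minutes.
3. If the laser brings a larger rise or a smaller fall, light is implicated. Try shielding the fibre connections first, and retest to see whether it helped. If both sessions rise alike, activity is drifting, so keep comparisons time-matched and vary light onset. If there is no rise and no difference, with narrow confidence intervals, the problem is negligible in your chambers.

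Whatever the check shows, run the main experiment as follows.

4. Give both groups haloperidol and its vehicle in counterbalanced order, with equal light power, timing and prior exposure. Give the channelrhodopsin mice matching preliminary sessions if you reuse the controls.
5. Subtract baseline distance per minute from light-on distance per minute. Avoid percentages, which sedated baselines inflate.
6. Separately for each treatment, subtract the controls' mean change from the channelrhodopsin group's, and calculate a confidence interval. This treats the specific and nonspecific effects as additive.
7. Compare the two differences. A smaller one under haloperidol indicates weakening, whether through pathway blockade or general motor suppression.

Report a wide interval spanning zero as unresolved. Say that the response withstands haloperidol only if drugged channelrhodopsin mice reliably climb more than drugged fluorophore-only mice.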